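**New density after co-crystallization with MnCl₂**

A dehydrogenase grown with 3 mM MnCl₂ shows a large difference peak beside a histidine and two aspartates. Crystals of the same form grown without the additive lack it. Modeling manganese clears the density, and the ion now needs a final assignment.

Check for zinc before accepting the model. Trace zinc can dominate even a manganese-dependent site, and neither clean refinement nor a Mn-edge jump excludes it.

Record fluorescence at about 12 keV to find candidates. From one crystal, collect low-dose anomalous pairs at 6.50/6.60 keV (Mn), at 9.60/9.70 keV (Zn), and around any other detected metal's edge. Using common phases and resolution, compare site peaks normalized to ordered sulfurs. Report every metal whose edge produces a jump. If the competitors' data are missing or weak, mark the assignment provisional.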